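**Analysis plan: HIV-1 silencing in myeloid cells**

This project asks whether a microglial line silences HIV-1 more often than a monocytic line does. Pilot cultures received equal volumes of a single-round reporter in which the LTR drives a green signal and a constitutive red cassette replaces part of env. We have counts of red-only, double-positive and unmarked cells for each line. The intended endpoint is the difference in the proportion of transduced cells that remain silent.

The main experiment will use a reporter with its cassette downstream of the second tat/rev coding exons, sacrificing Nef. The pilot's intronic cassette can deplete Tat and Rev, creating artificial latency.

Because latency falls as inoculum rises, and equal volumes need not infect equally, we will titrate both lines. We will plot the active fraction (double-positive/all red) against total percentage red and compare Deming fits where infection levels overlap.

Evidence on placement is mixed between laboratories, so we will check both reporters' tat/rev RNA, normalized to gag, against their parent's in these cells.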